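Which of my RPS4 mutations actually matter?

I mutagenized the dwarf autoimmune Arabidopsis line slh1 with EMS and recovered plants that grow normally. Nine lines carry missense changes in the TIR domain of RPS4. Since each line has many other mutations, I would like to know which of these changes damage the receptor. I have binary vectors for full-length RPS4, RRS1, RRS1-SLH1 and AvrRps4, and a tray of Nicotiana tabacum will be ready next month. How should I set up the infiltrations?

Test every change twice, once in the TIR fragment expressed alone and once in the full-length receptor with its partner. With your present vectors alone, a damaged allele could kill the leaf patch and pass as functional. Overexpression may compensate for a partial defect, or the complex may signal differently from the fragment. Trying more effectors is no reliable cure.

1. Put each substitution into full-length RPS4 and into residues 1–250 with a C-terminal GFP tag. The wild-type fragment triggers death by itself.

2. Infiltrate each fragment without partner or effector. Include the wild-type fragment and GFP alone on the same leaf, repeat across plants, and score at about three days.

3. Infiltrate each full-length mutant with RRS1-SLH1, and separately with RRS1 plus AvrRps4, beside wild-type RPS4 controls. Leave wild-type RRS1 out of the first mixture, because it suppresses autoactivity.

4. Sample both formats for immunoblots before the tissue collapses, so that you can tell weak signaling from missing protein.

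5. Call an allele impaired if it accumulates normally and reproducibly reduces death in either format. Failure in both is the strongest evidence. Failure of the fragment alone is a TIR signaling defect that the full-length assay misses. Only alleles active in both are candidate passengers.

6. Cross lines with discordant alleles or candidate passengers to an rrs1 knockout and to an rrs1 rps4 double knockout. Because slh1 is recessive, stunted, defense-expressing progeny from the first cross and healthy progeny from the second show that the RPS4 mutation causes suppression.

The evidence for this approach is limited to a few alleles, and the fragment might also flag changes that a plant tolerates. That is why the crosses matter, and why you should include a known neutral variant if you have one.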